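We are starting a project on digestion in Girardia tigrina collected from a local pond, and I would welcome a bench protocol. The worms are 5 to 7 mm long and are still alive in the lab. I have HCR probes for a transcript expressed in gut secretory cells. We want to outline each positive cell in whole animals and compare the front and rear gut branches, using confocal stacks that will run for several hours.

The key step is a 30-minute incubation in DEEP-Clear S1 at 37°C after bleaching, however pale the worms already look. In Schmidtea, it gives a marked gain in both cell brightness and evenness at depth. You might expect proteinase K to suffice, but it chiefly improves access, leaving cells little easier to outline. Combining it with S1 is no better than S1 alone.

That advice rests on limited work in smaller worms of another species, so begin by splitting a batch into S1, proteinase K and untreated groups. Keep everything else the same.

On the preparation days, fix in paraformaldehyde, reduce, and transfer to methanol for storage. Bring the animals back into buffer and bleach them with formamide/peroxide. Apply S1, then wash it out with SSCT, which is 5× SSC plus 0.1% Triton X-100.

Give them 30 minutes of prehybridization and two hours in 10 nM probes, all at 37°C. Now take the tubes out of the incubator, and do four 30-minute washes in HCR wash buffer at roughly 23°C. This is your other large gain, at about triple the signal of warm washing. Rinse with SSCT, equilibrate in amplification buffer, and leave overnight at room temperature in 60 nM of each hairpin.

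The next morning, wash with SSCT for more than an hour. Follow with ten minutes in 4% paraformaldehyde, ten minutes in 0.125 M glycine, and another wash. Choose ProLong Glass so that nothing drifts during your long scans. Keep the samples out of Scale S4, which wipes out HCR signal.

To choose among the groups, hold the microscope settings constant and graph each cell's intensity against its depth. Inspect single planes through the gut, as projections can disguise weak interior staining, and check the software against hand counts there. Cool washing is less stringent, so also run a no-probe sample and a biological negative, such as animals with confirmed knockdown of your transcript.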